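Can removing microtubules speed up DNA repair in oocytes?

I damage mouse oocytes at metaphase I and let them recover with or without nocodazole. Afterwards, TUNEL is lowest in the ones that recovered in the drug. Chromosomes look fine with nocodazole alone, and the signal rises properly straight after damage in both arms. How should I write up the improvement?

Your lower signal probably reflects missed breaks. Damaged bivalents recovering without microtubules become disorganised, and TUNEL can sink below that of repairing controls while substantial damage remains. Poor enzyme access is the likely explanation, although it has not been measured directly. Neither of your controls tests this, because neither combines damage with recovery in the drug.

Go back to the recovered spreads and score cruciform bivalents, plus normal SMC3 and SMC4 axes if you stained them. Distrust intensity comparisons wherever structure differs.

Next, run comets on undamaged, freshly damaged and recovered oocytes from both arms, since lysis bypasses enzyme access. Alkaline comets also detect single-strand lesions, so add neutral ones for a double-strand claim. For each assay and replicate, calculate (recovered − undamaged)/(freshly damaged − undamaged). Claim improvement only if the comet fraction is also lower with nocodazole.

If you cannot do more experiments, write: "TUNEL was lower after recovery in nocodazole, which probably reflects reduced labelling of altered chromosomes and does not demonstrate better repair." TUNEL alone cannot show worse repair either.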